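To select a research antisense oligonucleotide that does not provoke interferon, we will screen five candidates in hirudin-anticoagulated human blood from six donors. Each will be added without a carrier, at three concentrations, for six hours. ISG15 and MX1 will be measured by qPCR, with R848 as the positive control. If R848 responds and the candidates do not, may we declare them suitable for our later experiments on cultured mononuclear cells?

This inference carries a negative result from one preparation to another, supported by a control that is chemically unlike the test articles. Where a sample's composition affects one class of molecule selectively, a control from another class can succeed while the real activity stays hidden.

R848 is a small molecule, the candidates are oligonucleotides, and the screen uses blood although the intended use does not. The likely error is false reassurance.

In acid-citrate-dextrose blood at six hours, even CpG-C, which induces interferon in mononuclear cells, can show mainly IL-1/NF-κB activity without an interferon signature. ORN-8L can do likewise, while the small molecules R837 and R848 still induce interferon genes. Plasma may be responsible, but nobody has shown this. Laboratories report differing results, so with hirudin and new oligonucleotides it remains a possibility to test.

Titrate the candidates and CpG-C in blood and mononuclear cells from the same donors, retaining R848 and adding recombinant IFN-α. Measure IL1B, IL6 and TNF too, after excluding endotoxin. Clear a candidate only if it leaves interferon genes quiet in mononuclear cells that respond to CpG-C.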